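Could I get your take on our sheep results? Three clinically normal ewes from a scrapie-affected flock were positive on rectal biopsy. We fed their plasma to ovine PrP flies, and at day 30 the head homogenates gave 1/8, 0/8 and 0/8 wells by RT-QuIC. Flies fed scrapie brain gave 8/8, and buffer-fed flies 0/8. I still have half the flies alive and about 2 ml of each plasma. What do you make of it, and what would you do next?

I'd call this inconclusive, mainly because RT-QuIC on fly heads is a poor readout for plasma. Infected blood can make PrP flies lose climbing ability and die early without detectable seeding, so the brain control doesn't validate your negatives. One well in eight can't be distinguished from 0/8 in the controls. None of this overturns the biopsies.

I'd proceed in this order:

1. Keep the remaining flies alive, test climbing blind two or three times a week, and record deaths three times weekly. With only buffer controls and a late start, any difference will be suggestive at best. Freeze some pools of 10 to 15 heads at day 40.

2. Keep the plasma at −80 °C, aliquot it at the next thaw, and feed again. Add 250 µl of a 1:100 dilution in buffered saline to food containing third-instar larvae. Include buffer, scrapie-free plasma and known infected plasma, matched for anticoagulant and storage. Give everything to flies with the same driver but no PrP too.

3. Follow three vials of 15 age-matched, mated females per group from early adulthood. Fit one climbing slope per vial and compare survival by log-rank test. Significantly faster decline than with scrapie-free plasma, in PrP flies only, is a presumptive positive whatever RT-QuIC shows. Earlier death supports it.

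4. No cutoff is validated and the toxicity isn't proven to be prions, so corroborate positives by feeding day 40 head homogenate to fresh PrP larvae. The defect should transfer only from PrP flies.

To settle the 1/8, rerun it blind at your usual dilution and tenfold either side, with 16 wells and as many negatives. Check inhibition by comparing a weak scrapie spike in buffer-fed head homogenate and in diluent. If it's suppressed, dilute further or use iron oxide bead capture.

If controls work and climbing and survival are unaffected, report infectivity as not detected. I'd then try PMCA on buffy coat, which can also confirm a positive, or rebleed the ewes in a few months if they're available, since white cells and later bleeds generally give a better chance.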